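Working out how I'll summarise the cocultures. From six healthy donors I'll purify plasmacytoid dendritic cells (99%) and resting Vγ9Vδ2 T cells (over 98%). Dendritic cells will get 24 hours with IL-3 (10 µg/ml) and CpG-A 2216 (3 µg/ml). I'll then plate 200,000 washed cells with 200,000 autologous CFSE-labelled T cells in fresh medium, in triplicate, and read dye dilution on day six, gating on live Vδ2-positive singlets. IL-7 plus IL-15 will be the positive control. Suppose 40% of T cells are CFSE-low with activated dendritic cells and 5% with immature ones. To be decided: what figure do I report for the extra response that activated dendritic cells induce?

I'll report an increase of 35 percentage points in CFSE-low Vδ2 T cells, from 5% with immature dendritic cells to 40% with activated ones. I'll average the triplicates, subtract within each donor, and give the mean of the six paired differences with its 95% confidence interval.

The immature coculture is the right baseline because it includes both background division and whatever unactivated dendritic cells contribute. Could some of the difference come from IL-3 or CpG-A acting directly on the T cells? Enough would have to carry over, and the T cells would have to respond by dividing. The dendritic cells are washed and replated in fresh medium, leaving only a small fraction of either reagent. Resting Vγ9Vδ2 cells also have little or no IL-3 receptor or TLR9, and their responses to CpG depend on accessory cells such as these. Direct stimulation is therefore no reason to discount the figure.

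The summary will say that activated dendritic cells raised the proportion of divided cells among live Vδ2 T cells on day six by 35 percentage points.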